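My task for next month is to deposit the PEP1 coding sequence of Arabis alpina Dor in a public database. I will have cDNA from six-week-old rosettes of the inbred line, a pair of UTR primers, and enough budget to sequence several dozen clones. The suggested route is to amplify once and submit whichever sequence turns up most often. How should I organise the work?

A quick majority vote could have me depositing the minor form and discarding the main one. Dor's duplicated first exon gives two coding sequences, and which wins depends on the forward primer. Spending the whole budget on one reaction would just repeat its bias.

I'll set up two reactions, identical except for that primer, trying the new one just ahead of the start codon. I'll count their clones separately and retain the rare ones. Then I'll sequence the locus, including about 10 kb upstream, to place each form, and deposit both.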